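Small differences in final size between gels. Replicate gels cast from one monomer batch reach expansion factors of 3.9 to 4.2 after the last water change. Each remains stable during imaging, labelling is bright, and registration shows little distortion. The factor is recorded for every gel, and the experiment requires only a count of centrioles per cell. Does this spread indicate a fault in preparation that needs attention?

No. A range of 3.9 to 4.2 is about 4% either side of the middle, which is ordinary variation for gels from one monomer batch. Small differences in polymerisation, residual salt and measurement of the gel edges are enough to account for it. Stable gels, bright labelling and low distortion all indicate a sound preparation.

The spread also has no practical bearing on a centriole count. With an optical resolution of around 250 nm, effective resolution varies only from about 64 to 60 nm, while a centriole is roughly 200 to 250 nm wide. Counts need no correction, and any later size measurements can be divided by the factor already recorded for that gel.

Continue with the current preparation. The reliability of the result depends more on how cells are scored:

1. Acquire stacks through the whole cell and exclude truncated cells, since centrioles can lie well above or below the nucleus.
2. Inspect close pairs in three dimensions, because one centriole can hide another in a projection.
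3. Decide beforehand whether procentrioles count, and score blind to condition, allowing for cell cycle stage where relevant.

The preparation would only need another look if factors began falling steadily between runs or a gel came out well below the usual range. In that case, try another change of fresh deionised water first, then fresh monomer solution.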